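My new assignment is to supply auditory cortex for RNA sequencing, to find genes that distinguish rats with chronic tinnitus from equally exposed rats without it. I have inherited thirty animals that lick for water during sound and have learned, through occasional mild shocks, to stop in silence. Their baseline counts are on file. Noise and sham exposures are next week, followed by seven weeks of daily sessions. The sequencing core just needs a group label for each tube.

Most people would first disable the shock and label whichever rats exceed baseline. But suppression would weaken even in shams, so I would fill my tinnitus group with unaffected animals and dilute any expression difference. Instead, I will keep every rat's mild training current and intermittent schedule, shocking at most half of silent licks and never more than ten times per session. Tinnitus-like licking can persist under that. Provided shams stay within their cutoffs, I will label rats positive when they consistently exceed theirs through weeks five to seven, remembering that some negatives may have relearned.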